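When is a second test worth almost nothing? Take a potassium channel that depends on a membrane lipid. You strip the lipid away by two methods, and a mutant resists both. Tighter binding, you say. Yet this mutant needs more lipid than normal, and slow exchange may be fooling both methods.

Or use antibodies to find where a regulatory protein sits on DNA. You can miss sites near gene starts, perhaps because transcription machinery gets in the way, and another antibody-based map tends to miss them too. Both times, your confirmation inherits the original weakness.

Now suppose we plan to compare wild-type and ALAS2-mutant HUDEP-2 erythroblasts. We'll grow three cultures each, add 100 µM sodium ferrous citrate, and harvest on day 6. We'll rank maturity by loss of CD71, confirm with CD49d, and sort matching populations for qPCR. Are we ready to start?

Ask what could deceive both measurements at once. Our markers correspond to the two lipid tests, or the two maps, and what they have in common is a cell short of heme and loaded with iron. The analogy can't tell you which way they'll move. You have to know that both can fall in these mutants while morphology lags. The evidence is narrow, and iron's role unproven, but we could get the ranking backwards.

So CD49d is no independent check, and our plan needs changing. We'll decide direction from May-Grünwald-Giemsa cytospins, scored blind on nuclear condensation and size. We'll bypass the enzyme with 1 mM 5-aminolevulinic acid, expecting more mature forms if heme is limiting. And for qPCR, we'll drop the sort and collect wild type early, say day 4.5, when it looks no more mature than our mutant.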